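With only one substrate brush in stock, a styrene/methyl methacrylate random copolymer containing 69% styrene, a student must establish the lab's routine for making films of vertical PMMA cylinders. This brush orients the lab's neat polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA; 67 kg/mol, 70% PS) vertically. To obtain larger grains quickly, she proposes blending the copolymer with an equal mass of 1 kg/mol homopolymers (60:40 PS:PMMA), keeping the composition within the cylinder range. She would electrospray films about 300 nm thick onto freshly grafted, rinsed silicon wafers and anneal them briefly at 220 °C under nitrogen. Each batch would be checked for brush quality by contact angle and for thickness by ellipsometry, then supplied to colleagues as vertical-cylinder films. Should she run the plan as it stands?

I know this brush orients the neat copolymer, but half of the new film is something else. The blend averages 65% PS, and I accept that this is within the cylinder range. What I need to know is where those short chains end up.

At 1 kg/mol they are only about ten units long. They should mix well into their blocks and speed ordering, so macroscopic separation is not my main concern. At 220 °C, though, the shortest could evaporate, changing the composition. Nitrogen does not prevent that, and a brief anneal only limits it.

The chains that remain can move to the interfaces, where short chains are entropically favored, and can penetrate the brush. The cylinders would then meet a brush swollen with oligomers in an unknown ratio. Its neutrality toward the neat copolymer need not carry over, and a modest preference could lay the cylinders flat. With one brush, she cannot simply retune its composition.

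Could the free surface rescue the orientation? PS and PMMA have similar surface energies near this temperature, but oligomers can shift that balance too. Also, 300 nm spans several cylinder spacings, so a vertical top layer could hide parallel cylinders underneath.

Would her checks notice? Contact angle tests the brush before it meets the blend, and ellipsometric thickness does not establish orientation. A misoriented film would pass both. The blend may work, but nothing in the routine would show that it had.

She should not run it as it stands. I would have her first make a pilot batch with the exact blend, thickness and anneal, remove the PMMA, and examine a cross-section by SEM. She should adopt the routine and supply films only if the cylinders run vertically down to the substrate.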